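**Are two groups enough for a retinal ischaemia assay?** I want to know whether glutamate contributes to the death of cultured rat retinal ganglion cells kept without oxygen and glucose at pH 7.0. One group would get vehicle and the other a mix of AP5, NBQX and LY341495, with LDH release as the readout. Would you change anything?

**Best answer:** Repeat both groups with 100 ng/ml PcTX-1, which inhibits the acid-gated channel ASIC1a. Glutamate directly enlarges this channel's currents at mildly acidic pH, so failed protection by your mix wouldn't clear glutamate. The L-isomer in DL-AP5 enlarges them too. Even made with D-AP5, your mix worsens ASIC1a-dependent death in mouse cortical cultures deprived at pH 7.0, so treat that as possible in retinal cells. Run all four groups, using pure D-AP5 at 50 µM in the mix and matching pH within 0.02 units after adding drugs.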